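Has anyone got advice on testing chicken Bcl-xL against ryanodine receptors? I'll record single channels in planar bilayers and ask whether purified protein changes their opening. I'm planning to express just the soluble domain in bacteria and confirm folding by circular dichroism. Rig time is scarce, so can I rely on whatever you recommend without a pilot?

Start with full-length protein. Anchorless mammalian Bcl-xL folds well yet fails to inhibit IP3R1 at 1 µM, where full-length works. Purified anchorless Bcl-2 inhibits, so relatives can't justify truncating.

You need no pilot to trust that folding doesn't prove activity, or that intact mass reveals the tail clipping bacteria sometimes cause. Your batch's activity does need testing, using Bax-driven liposome dye release. Whether the anchor matters for your species and channel is unknown. Record both forms at matched doses beside vehicle, and go higher before calling the truncation inactive.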